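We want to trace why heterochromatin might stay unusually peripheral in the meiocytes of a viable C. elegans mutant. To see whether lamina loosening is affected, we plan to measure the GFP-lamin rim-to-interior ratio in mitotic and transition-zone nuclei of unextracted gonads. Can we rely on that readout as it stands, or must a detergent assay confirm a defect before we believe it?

Yes, you can rely on it in this tissue, and a reduced fall in the ratio counts even when detergent results look normal. The Ser32/Ser403 double alanine lamin mutant shows why. It is viable, has abnormally peripheral heterochromatin and extracts much like wild type, yet its ratio lacks the usual fall. Demanding agreement from extraction would make you discard a real defect.

The measurement does need its ordinary control, which is wild type carrying the same tag. Start with five or so gonads of each genotype and score single confocal planes blind. After background subtraction, take rim over interior, then divide the transition-zone average by the mitotic average within each gonad. Make sure wild type falls, and test the genotypes against each other using those per-gonad values, enlarging the sample if the confidence interval is wide.

Extraction serves to tell a partial defect from a strong one that blocks both changes. If your mutant's fall is smaller, report the lamina defect, grade it with detergent, and pursue it as a candidate cause of the heterochromatin pattern.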